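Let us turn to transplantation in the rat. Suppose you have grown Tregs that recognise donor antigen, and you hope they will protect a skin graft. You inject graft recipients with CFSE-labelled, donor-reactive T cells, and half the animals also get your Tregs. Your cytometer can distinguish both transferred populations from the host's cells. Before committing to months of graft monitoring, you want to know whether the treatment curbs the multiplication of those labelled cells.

Most people would take the draining node on day 3, but that misses every cell that has already left. Antigen-specific Tregs seem to detain divided responders while also restraining division. Your treated rats could show more cells and weaker CFSE, and you would discard a treatment that works.

So follow the response through both time and space. Run a pilot with responders alone to find when they divide, reach the spleen and decline in the node. Cover that period with daily harvests, using at least three to five rats per arm each day. Take draining node, spleen, graft and a distant node. Get absolute responder numbers, leaving out Tregs, along with CFSE profiles and Annexin V staining.

Now lay the organs side by side. Are divided cells plentiful in the node but scarce in spleen and graft? That suggests retention. Is there less dilution, with fewer cells across sites and no extra death? That supports suppressed division.

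Retention is an inference from limited work in infected mice, so let your own time course tell you whether it applies to rats.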